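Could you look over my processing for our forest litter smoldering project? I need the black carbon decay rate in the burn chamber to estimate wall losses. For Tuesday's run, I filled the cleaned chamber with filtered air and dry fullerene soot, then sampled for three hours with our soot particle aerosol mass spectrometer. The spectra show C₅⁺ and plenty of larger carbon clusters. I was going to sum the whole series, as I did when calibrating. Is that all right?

Large carbon clusters can come either from refractory carbon already in the particles or, probably, from organics charred by the instrument's laser. The second route matters in organic-rich smoke from smoldering biomass, where black carbon should be calculated from C₁⁺–C₄⁺ alone. Your chamber held dry fullerene soot in filtered air, so there were no smoke organics to char. Its large clusters represent real material, and you should sum the whole series as planned.

1. Fit the carbon peaks at high resolution and subtract the filtered-air background.

2. Add their nitrate-equivalent signals over the same cluster range you used for calibration.

3. Divide by the matching relative ionization efficiency and by the collection efficiency to obtain black carbon mass concentration.

4. Plot the natural logarithm of that concentration against time, starting once the chamber was well mixed. If the plot is straight, the negative of its slope is the total loss rate.

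5. Subtract the dilution rate, which is the replacement airflow divided by chamber volume. The remainder estimates wall loss for particles of this size.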